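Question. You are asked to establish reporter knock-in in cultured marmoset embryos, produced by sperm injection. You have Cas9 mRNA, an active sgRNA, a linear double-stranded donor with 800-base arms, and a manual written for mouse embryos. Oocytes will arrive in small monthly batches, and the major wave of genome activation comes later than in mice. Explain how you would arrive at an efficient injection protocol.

Model answer. The available guidance was optimized in a distant relative. Advice about developmental timing is risky to export, since cell number, cell-cycle structure and chromatin state need not keep step in the same way in every species. Even correcting for a known difference may mean correcting for the wrong thing.

A mouse manual may recommend late 2-cell injection, and later genome activation might suggest waiting longer. Cynomolgus embryos give reason to distrust both ideas: zygotes yield the most knock-ins, 2-cell embryos many fewer and 4-cell embryos the fewest. Since that ranking is unexplained and narrowly supported, it raises only a suspicion that delay would squander marmoset embryos too.

I would begin with two-pronuclear zygotes, borrowing the macaque starting doses of 1–3 pl containing 100 ng/µl Cas9 mRNA, 50 ng/µl sgRNA and 100 ng/µl donor. A later stage would have to beat concurrent sibling zygotes before I adopted it. Next I would test transient POLQ knockdown, which limits competing end joining and helps in both mice and macaques. I would add 100 ng/µl CasRx mRNA and three or four guides matched to marmoset POLQ, at 50 ng/µl each, splitting at least three batches between these and control guides. After confirming knockdown and both junctions, I would keep the treatment if it gave more positive blastocysts per injected embryo.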